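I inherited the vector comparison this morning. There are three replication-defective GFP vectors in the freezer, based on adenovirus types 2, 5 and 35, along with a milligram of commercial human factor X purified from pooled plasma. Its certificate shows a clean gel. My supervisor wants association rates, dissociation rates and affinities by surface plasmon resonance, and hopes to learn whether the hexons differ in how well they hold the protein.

My first concern is what else is in that vial. Plasma factor X can include enough active factor Xa to interfere with some adenovirus types and leave others alone. If I simply dilute it, I could get a repeatable difference that has nothing to do with affinity. A gel can miss that much protease, and a sizing column would separate it poorly.

So the protein for all three vectors gets GGACK first, at 125 µM final, for 30 minutes on ice. This permanently blocks the Xa active site while leaving alone the Gla domain that binds hexon.

Next I'll dialyze protein and vectors separately at 4°C against 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂, pH 7.4, to clear free inhibitor and match buffers. I'll confirm inactivation with a chromogenic Xa substrate and read the absorbance at 280 nm, taking 1.16 over 1 cm as 17 µM.

My running buffer will be fresh dialysis buffer plus 0.1% bovine serum albumin and 0.05% polysorbate 20. I'll immobilize as little as is usable within roughly 300–5,000 response units. After a pilot, I'll inject four or more concentrations around each KD, one in duplicate, at 50 µL/min. Binding may be subnanomolar, so tight binders get one extended dissociation. Regeneration takes two minutes in running buffer with 3 mM EDTA replacing calcium and magnesium, followed by a minute of re-equilibration.

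After reference and blank subtraction, a global 1:1 fit gives KD = koff/kon. I'll withhold poorly fitting constants, watch for drift or changing duplicates, and investigate aggregation and mass transport if oddities persist.

The interference is a practical observation of unknown size and direction, and capsid cleavage is only a possible explanation. I can test it with inhibited and mock-treated aliquots, using fresh surfaces because any cleavage would be permanent. Claims about hexon will still need hexon-specific controls.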